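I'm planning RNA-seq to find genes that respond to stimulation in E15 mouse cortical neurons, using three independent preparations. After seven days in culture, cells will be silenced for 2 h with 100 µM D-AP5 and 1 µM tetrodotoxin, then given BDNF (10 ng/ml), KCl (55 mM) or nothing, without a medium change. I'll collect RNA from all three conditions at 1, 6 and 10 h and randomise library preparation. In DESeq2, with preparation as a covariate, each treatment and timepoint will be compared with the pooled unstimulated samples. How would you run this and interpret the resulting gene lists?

Because the medium stays on, both blockers remain throughout, so I first considered whether the stimuli can still reach the nucleus. They can, since KCl depolarises neurons without action potentials and admits calcium through L-type channels, while BDNF signals through TrkB. You lose the contribution from spiking and NMDA receptors, which helps define the response. KCl also adds roughly 100 mOsm, so its list may include some osmotic genes, but calcium-driven transcription should dominate.

The controls will have been silenced for 3, 8 and 12 hours, so their RNA could drift. To distort the main findings, that drift would have to approach the several-fold or greater changes these stimuli induce. That is unlikely here, because seven-day cultures have modest spontaneous activity, short-lived transcripts such as Fos will largely have decayed before the first collection, and there is no fresh medium to provoke a response. Slower drift could affect marginal genes, which your controls will let you identify.

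I would run it as planned, fitting raw counts with ~ preparation + group, where group comprises the pooled controls and six treatment-time combinations. Use a 5% false discovery rate and rank by shrunken fold change. Compare the 1 and 10 h controls, and use time-matched contrasts for any genes that move. Expect immediate early genes such as Fos, Arc and Egr1 at 1 h, with Npas4 favouring KCl, and broader secondary programmes at 6 and 10 h. Read the lists as changes in RNA abundance caused by BDNF or KCl in silenced cultures.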